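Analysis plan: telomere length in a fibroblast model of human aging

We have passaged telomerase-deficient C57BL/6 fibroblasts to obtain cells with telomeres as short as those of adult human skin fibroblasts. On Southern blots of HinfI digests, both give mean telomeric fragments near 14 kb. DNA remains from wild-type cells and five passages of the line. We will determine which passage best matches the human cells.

The endpoint will be repeat length. Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, against a few kilobases in humans, so the apparently matching passage probably has much shorter telomeres.

1. We will quantify digested wild-type and passage DNA fluorometrically and load equal amounts on one pulsed-field gel. Short samples will also run on a constant-field 0.7% gel to capture fragments below about 5 kb.

2. After denaturation and telomeric probing, background-subtracted intensities ODᵢ at lengths Lᵢ will give each lane's signal, I = ΣODᵢ, and mean, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

3. We will fit M = S + kI within each gel, checking linearity and agreement between gels. Zero signal means zero repeats, so S estimates the subtelomeric length.

4. We will select the passage using M − S, reported with its uncertainty and raw M. The human target will be a repeat length obtained by sequencing.

Quantitative FISH of both species on one slide will check the match. Passages with M close to S will be measured by nanopore sequencing.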